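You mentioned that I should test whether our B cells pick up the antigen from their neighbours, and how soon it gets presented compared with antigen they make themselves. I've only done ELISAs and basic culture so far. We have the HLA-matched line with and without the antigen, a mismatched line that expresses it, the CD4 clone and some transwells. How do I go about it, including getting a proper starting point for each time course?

Mix the mismatched antigen-positive cells (donors) 1:1 with the matched antigen-negative cells (recipients). Provided the donors lack the restricting allele, CD4 recognition indicates transfer. Include each line alone, the matched antigen-positive line and peptide-pulsed recipients.

Mixing is your time zero. Stagger cultures to finish together after 0, 4, 8, 24, 48 and 72 hours. In parallel, put donors above recipients in 0.4 µm transwells. A signal there means transfer needs no contact, though a negative may just reflect poor delivery, so try concentrated donor supernatant too.

Fix the harvested cells to stop processing, using 1% paraformaldehyde for 10 minutes, then 0.2 M glycine for 10 minutes and three washes. Plate 50,000 recipients with 10,000 to 20,000 T cells overnight for your IFN-gamma ELISA. Practise on peptide-pulsed cells first, because leftover fixative kills T cells.

Your matched antigen-positive line is already presenting, so create its time zero by acid stripping, which can clear class II epitopes from B-lymphoblastoid cells. Wash in PBS and resuspend in 0.131 M citric acid, 0.066 M Na2HPO4, pH 3.1, for 20 minutes on ice. Neutralise with excess medium and wash several times. Fix some immediately and reculture the rest alongside unstripped cells for the same time points. Epitopes and lines may differ, so check that recognition starts near zero and that stripped cells survive and present added peptide.

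If stripping fails, ask a colleague to help electroporate antigen mRNA into the matched negative line, with a mock control, or establish a doxycycline-inducible construct. Both can add days of lag while protein accumulates. For a fair comparison then, electroporate borrowed antigen-negative mismatched cells too and mix them with recipients immediately, since established donors have a head start. Similar delays would suggest that even self-made antigen travels through the medium.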